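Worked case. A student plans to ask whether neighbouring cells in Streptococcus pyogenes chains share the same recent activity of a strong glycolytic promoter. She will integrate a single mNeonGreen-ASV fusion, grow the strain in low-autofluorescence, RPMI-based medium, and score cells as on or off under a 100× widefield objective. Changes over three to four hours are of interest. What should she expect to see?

Glow from the medium, the familiar obstacle, is already minimized by her choice of a defined recipe.

The weaker point is that a shortened reporter lifetime is being combined with a measurement that needs ample light from each cell. Destabilization lowers the starting signal, sometimes much further than arithmetic suggests. With hourly doubling, a balance of dilution and decay would put ASV at about two-thirds of untagged brightness. In this organism it is instead almost invisible, and the discrepancy is unexplained. She should expect faint chains with nearly every cell scored as off, which could be mistaken for agreement between neighbours.

The better tag is LDD. Although often used as a non-degradable control, in S. pyogenes it loses about half its signal within three hours of a translation block, while growing cells are only slightly dimmer than untagged ones. She should use the species' full ssrA tag with that ending, start at 300 ms exposures, and confirm clear separation from a promoterless strain made at the same site. She should then score intensity on a continuous scale, because cells that stop expressing will dim without going dark.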